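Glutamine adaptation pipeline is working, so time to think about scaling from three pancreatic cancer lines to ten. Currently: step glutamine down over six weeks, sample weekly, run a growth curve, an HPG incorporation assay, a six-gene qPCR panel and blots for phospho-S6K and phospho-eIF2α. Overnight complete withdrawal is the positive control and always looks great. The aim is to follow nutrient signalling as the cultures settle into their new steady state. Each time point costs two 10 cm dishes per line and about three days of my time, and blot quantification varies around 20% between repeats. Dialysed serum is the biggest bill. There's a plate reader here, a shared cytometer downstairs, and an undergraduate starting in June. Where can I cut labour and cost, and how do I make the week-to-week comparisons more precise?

I'd move HPG, signalling and cell counts onto 96-well plates and use the cytometer in place of most blots. That cuts dishes, serum and hands-on time together.

- Carry cultures in 6-well plates, ideally three independently adapted wells per line, plus a passage-matched control in full glutamine and the same dialysed serum. Reserve one serum lot for the whole study.
- Pulse HPG for 30 minutes in methionine-free medium at each culture's current glutamine level. Use separate wells for signalling, since methionine withdrawal disturbs both pathways.
- Use phospho-S6 (Ser240/244) as your flow readout of mTORC1. Detach quickly, fix in 4% formaldehyde and store in 90% methanol at -20 °C, then stain each line's time course together. If detachment shifts the signal, fix in the well and image instead.
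- Keep phospho-eIF2α on blots at baseline, midpoint and endpoint, as its flow signal is often weak. Batch qPCR for ATF4 targets such as ASNS and CHAC1 from frozen lysates. As cells adapt, both readouts may look flat even if a mild integrated stress response persists.
- To follow that response weekly, try an ATF4 translation reporter by flow: a red protein behind ATF4's upstream open reading frames, plus GFP from a separate copy of the same promoter. Transduce before the step-down, and divide median red/GFP by the same-day full-glutamine value. Check that any rise isn't just falling GFP and that the inhibitor ISRIB reverses it in spare wells (start at 500 nM, 24 hours).
- Calculate doublings from counts at each passage, and save full growth curves for the start and end, using crystal violet or SRB on the plate reader. Avoid ATP and resazurin assays, which shift with metabolism.

For precision, fix the seeding density and the interval from feeding to harvest, because low glutamine runs out quickly. Add glutamine fresh from frozen aliquots. Make one large batch of fed and overnight-withdrawn reference cells, and include aliquots in every run.

Before scaling, compare flow with blots on your three current lines adapted to intermediate glutamine levels. Include the reporter, as its sensitivity in these lines is uncertain. Complete withdrawal only shows that you can detect a large effect, and adapted cells may differ by less than your 20% blot noise.

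The undergraduate can take on counts, plate assays and RNA preps. Start the ten lines in two staggered groups with one shared line, and freeze vials at each step so that contamination never costs six weeks.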